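An unchanged root branch count might suggest that the herbicide fluridone leaves branching alone. In fact, transferred seedlings branch more along their older root and less along new growth. A total reveals only the balance between zones, however strongly each responds. We ask users of our comparative genomics service to keep this in mind.

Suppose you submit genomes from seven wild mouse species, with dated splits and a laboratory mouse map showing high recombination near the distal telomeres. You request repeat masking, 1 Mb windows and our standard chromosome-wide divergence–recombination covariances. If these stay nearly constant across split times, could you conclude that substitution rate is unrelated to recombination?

That output is also a balance across zones, and a flat balance can conceal two substantial trends. Chromosome ends could supply the gain, like the older root, and the interior the loss. You would then dismiss a relationship that exists.

Great apes give reason to suspect this. Excluding their faster-diverging ends can turn a positive covariance into a negative one that drops further with split time, consistent with purifying selection working better where recombination is higher. Not every laboratory finds this, so verify it in your mice.

Before concluding anything, ask us for divergence profiles along each chromosome. If the ends rise with deeper splits, request covariance against split time for the middle half, with several cutoffs around the rise. Report that result beside the standard one, even if their signs disagree.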